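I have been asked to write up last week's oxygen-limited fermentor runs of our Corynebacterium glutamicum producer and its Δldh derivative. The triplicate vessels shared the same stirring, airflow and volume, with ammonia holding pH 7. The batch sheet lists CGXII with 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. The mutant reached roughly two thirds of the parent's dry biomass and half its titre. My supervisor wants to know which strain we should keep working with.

Could the recipe be holding the mutant back? That worry arises when urea is left out under ammonia control, because a Δldh strain makes less acid and draws less nitrogen, and adding urea can restore its growth. These vessels already had the standard 5 g/L, so there is no omission to correct.

I will read the comparison as it stands. The mutant grows less and makes less, even per gram of cells. I will report a growth defect, give impaired NAD+ regeneration as the working explanation, and recommend keeping the parent.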